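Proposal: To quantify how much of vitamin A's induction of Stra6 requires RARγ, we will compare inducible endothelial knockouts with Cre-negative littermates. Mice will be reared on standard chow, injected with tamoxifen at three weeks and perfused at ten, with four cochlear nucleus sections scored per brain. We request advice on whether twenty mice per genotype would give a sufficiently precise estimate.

Review: The sample size depends on what is being estimated, and this response will be under way before its receptor is removed. Conditions during development can shape a measurement made much later. Worm researchers meet this when warm rearing suppresses the large gonad granules that a subsequent heat shock should produce, perhaps because the animals have acclimated.

The relevant rearing condition here is roughly 15,000 IU/kg of dietary vitamin A. The Stra6 it induces declines only moderately over your seven-week interval, probably because protein is retained. Twenty mice would give you a precise underestimate of dependence.

Redesign so that induction begins after deletion, and six or seven per genotype should suffice for the main comparison. Start dams on a vitamin A-free diet at embryonic day 14 and continue it in the pups. Administer three daily 2 mg tamoxifen injections at four weeks, refeed at 14,000 IU/kg at five, and collect at six, once control staining has returned. Spend some of the spare animals on groups of both genotypes that stay depleted. Subtract those baselines, then report dependence as one minus the ratio of knockout to control induction.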